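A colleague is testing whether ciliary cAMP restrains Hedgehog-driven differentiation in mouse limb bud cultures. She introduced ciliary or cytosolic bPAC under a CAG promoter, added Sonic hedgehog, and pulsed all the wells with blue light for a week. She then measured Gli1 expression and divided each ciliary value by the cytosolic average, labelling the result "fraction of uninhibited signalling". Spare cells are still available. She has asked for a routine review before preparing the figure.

Treat the illuminated cytosolic wells as a second treatment, and repeat with dark wells for both constructs and illuminated cells lacking bPAC. A week of strong cyclase activity may inhibit Hedgehog signalling from the cytosol too, so her ratio could sit near one even if both constructs work well. Calculate dark minus lit Gli1 expression for each construct, then compare the changes with a confidence interval. The concern comes from limited organoid evidence, so add forskolin wells here. If forskolin suppresses Gli1, expect cytosolic bPAC to do so until specificity is demonstrated under her conditions.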